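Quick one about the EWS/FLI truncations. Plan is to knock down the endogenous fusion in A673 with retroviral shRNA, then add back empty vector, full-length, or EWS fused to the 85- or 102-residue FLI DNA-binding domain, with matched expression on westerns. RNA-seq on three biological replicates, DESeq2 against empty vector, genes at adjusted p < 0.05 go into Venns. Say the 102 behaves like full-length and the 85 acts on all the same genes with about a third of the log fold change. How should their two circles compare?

A gene gets into a circle by passing a significance threshold, which depends on its effect size relative to its noise. With the same replication and similar dispersion, a third of the log fold change gives about a third of the Wald statistic. If the cutoff falls at a statistic of roughly 2.5, a gene needs around 7.5 with the 102 to pass with the 85. An eightfold change becomes twofold and will often survive, but a twofold change becomes 1.26-fold and will often be missed with three replicates. Most responsive genes change modestly, so many will drop out.

That will look as though the 85 regulates only a subset of targets, even though it acts on them all. To see the real relationship, plot the unshrunken log fold changes against each other, where you should find a slope near one third.

Expect the 85 circle to be much smaller and almost entirely inside the 102 circle, holding the strongest and most precisely measured responders, despite the identical target sets.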